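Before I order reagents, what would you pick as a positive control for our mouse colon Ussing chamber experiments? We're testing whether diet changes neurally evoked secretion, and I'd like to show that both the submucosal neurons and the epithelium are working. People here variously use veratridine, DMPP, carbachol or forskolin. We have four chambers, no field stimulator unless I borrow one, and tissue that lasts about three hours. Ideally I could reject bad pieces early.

I'd order veratridine for the neurons, forskolin for the epithelium, and TTX to confirm that the veratridine response is neural. DMPP tests only nicotinic activation, while carbachol acts largely on the epithelium and makes a useful, washable early check.

1. Equilibrate for 20 to 30 minutes, and replace pieces with unstable current or resistance well outside your pilot range.
2. For an early functional screen, apply 10 µM serosal carbachol briefly to every piece, wash three times, and allow 20 minutes for recovery.
3. Run two pieces per mouse, giving one 1 µM serosal TTX for 15 minutes. Four chambers then hold both diets in each run.
4. Add about 30 µM serosal veratridine and record for 15 minutes. Use it only once, since it washes out poorly.
5. Finish with 10 µM forskolin, which keeps the run within about two hours.

Borrow the stimulator if you want to check the neurons early, because brief trains are repeatable. Start around 10 Hz for 5 seconds with 0.5 ms pulses, and confirm TTX sensitivity.

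Set exclusion rules beforehand, and don't reject a piece solely for a small neural response, since that could be your diet effect. Use the same colonic segment throughout, and leave it unstripped initially to protect the submucosal plexus.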